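Anyone counting paired sister astrocytes as fresh divisions would conclude that three-week-old mouse cortex still makes these cells briskly. Division has nearly stopped, and pairs probably remain common because they separate more slowly. Any standing count depends on departures as well as arrivals.

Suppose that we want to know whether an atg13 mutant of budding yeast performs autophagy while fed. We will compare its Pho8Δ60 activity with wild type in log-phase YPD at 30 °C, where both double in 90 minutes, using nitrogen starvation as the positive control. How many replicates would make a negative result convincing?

Here too a stock represents a rate, and whatever drains quickly looks scarce. Activated enzyme corresponds to the pairs, and dilution by growth to their separation. This time loss is fast, so the error is an underestimate.

Replication alone therefore won't convince. An active mutant can resemble wild type in YPD, probably through dilution, despite equal growth and a good starvation response. Split three cultures per strain at OD600 0.3, and arrest one portion with 200 mM hydroxyurea, which leaves the autophagy repressor TORC1 active. Compare activity per unit protein at four and eight hours, looking for a rise in the mutant alone.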